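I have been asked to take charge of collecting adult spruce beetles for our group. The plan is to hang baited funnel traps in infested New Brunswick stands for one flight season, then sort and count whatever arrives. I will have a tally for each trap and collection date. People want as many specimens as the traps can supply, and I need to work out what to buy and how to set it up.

My biggest decision is the bait. The Atlantic lure would be the natural order, but in these stands it would cost me roughly three-quarters or more of the beetles I could get with MCOL, seudenol and spruce terpenes. The Rocky Mountain lure also catches far fewer than that blend.

Do I have any reason to stay with frontalin? I would if someone wanted *Thanasimus dubius*, since the blend takes under a fifth as many of those predators as the Atlantic lure. I would also keep the Atlantic lure, pending side-by-side calibration, if my counts had to line up with surveys or thresholds based on it. My job involves neither.

So each trap gets racemic MCOL and racemic seudenol, each releasing 2 to 4 mg per day at 25°C, and spruce terpenes releasing 120 to 130 mg per day at 25°C. Frontalin stays out. I will identify everything before handing it over, because about a quarter of the *Dendroctonus* may be eastern larch beetle. Both sexes come in greater numbers, but I should budget on only about one spruce beetle in four being female.

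Is this sure to work? For funnel traps in infested New Brunswick stands, the advantage is established in both red and white spruce, and I can rely on it without a pilot. It is not established for sparse populations, other regions or trap trees. In western Canada, adding MCOL or seudenol to frontalin does not improve tree baits.

If we later trap in another region, I will first compare the commercial lure, the pair, and the pair plus frontalin (1.5 mg per day at 20°C), all with identical terpenes. That takes about ten randomized blocks during flight, with traps at least 15 m apart, counting beetles and predators. I would switch only for a consistent winner. For this season, I am ordering MCOL, seudenol and terpenes.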